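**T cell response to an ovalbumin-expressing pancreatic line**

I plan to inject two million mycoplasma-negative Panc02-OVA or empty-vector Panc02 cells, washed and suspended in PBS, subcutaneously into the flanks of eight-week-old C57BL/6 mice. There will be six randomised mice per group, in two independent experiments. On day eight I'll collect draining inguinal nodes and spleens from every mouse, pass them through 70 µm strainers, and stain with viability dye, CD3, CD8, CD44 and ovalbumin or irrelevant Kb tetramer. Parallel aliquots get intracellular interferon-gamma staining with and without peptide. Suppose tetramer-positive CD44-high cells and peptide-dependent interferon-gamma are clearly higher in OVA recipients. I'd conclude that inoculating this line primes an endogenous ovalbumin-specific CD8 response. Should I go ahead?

Injecting two million tumour cells can cause inflammation and expose mice to tumour antigens or residual culture proteins, any of which might activate CD8 cells. Here the cells are washed and mycoplasma negative, and the empty-vector group receives the same background material. General activation would also be unlikely to produce both selective ovalbumin tetramer binding and peptide-dependent interferon-gamma. The irrelevant tetramer, viability dye and unstimulated aliquots cover the main staining artefacts.

The two lines might grow differently, or the ovalbumin line might begin to be rejected, leaving unequal tumour burdens. That would matter for a claim about tumour control or the relative immunogenicity of the lines, but it offers no alternative source of ovalbumin-specific expansion. Sampling every mouse also avoids selecting only those with established tumours. Day eight is a reasonable time to detect priming, and poor timing would tend to hide a response rather than create one.

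Some unprimed CD8 cells are already CD44-high, and a few can make interferon-gamma quickly. However, those specific for ovalbumin are very rare and should be equally represented in controls. A standard stimulation of a few hours would not generate an expanded population in the dish, and the tetramer measurement is made independently of it. Since no transgenic T cells are transferred, the responders must be endogenous. The experiment cannot distinguish direct presentation by tumour cells from cross-presentation of material from dying cells, but the proposed conclusion concerns inoculation and holds under either route.

Go ahead as planned. If both readouts are clearly higher in ovalbumin recipients, the risk of wrongly concluding that inoculation primes an endogenous ovalbumin-specific CD8 response is low, and that reading can be held with high confidence.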